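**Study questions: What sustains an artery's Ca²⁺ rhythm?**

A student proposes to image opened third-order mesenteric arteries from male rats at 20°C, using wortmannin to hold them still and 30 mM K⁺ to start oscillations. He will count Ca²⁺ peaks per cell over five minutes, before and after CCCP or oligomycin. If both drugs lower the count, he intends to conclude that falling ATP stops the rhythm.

**1. Why would agreement between the drugs fail to justify his conclusion?**

Both interfere with ATP production, but they suppress these oscillations in different ways. Under his conditions, oligomycin acts at least in part by increasing reactive oxygen species (ROS). MitoTEMPO, an antioxidant targeted to mitochondria, diminishes oligomycin's inhibition while CCCP's stays the same. Outcomes are not consistent from one laboratory to another, so he must test for this in his own arteries.

**2. What experiment should he run?**

He needs six groups: vehicle, 10 µM MitoTEMPO, 1 µM oligomycin, oligomycin plus MitoTEMPO, 1 µM CCCP, and CCCP plus MitoTEMPO. Each gets a baseline recording and a second recording after the same interval. The first two groups must go on oscillating for the comparison to be usable.

For each artery, he can divide the second count by the first, then average these ratios within each group to get R. The relief beyond the antioxidant's own effect is:

[R(drug + MitoTEMPO) − R(drug)] − [R(MitoTEMPO) − R(vehicle)]

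In matched tissue, he should measure total ROS as well as superoxide, because a rise can escape a probe that detects only superoxide.

**3. What should he do with each possible outcome?**

If relief is clearly above zero, he should not describe the relieved inhibition as ATP dependence. Incomplete relief leaves room for both ROS and ATP loss.

If there is inhibition without relief, he should first establish that MitoTEMPO stopped any ROS increase.

If oligomycin does not change the count, he should show that it is active, for example by a fall in oxygen consumption, and then use it as an ordinary control.

Finally, inhibition that remains in MitoTEMPO is compatible with ATP loss without demonstrating it. Whenever either drug leaves such inhibition, his next step is to measure ATP.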